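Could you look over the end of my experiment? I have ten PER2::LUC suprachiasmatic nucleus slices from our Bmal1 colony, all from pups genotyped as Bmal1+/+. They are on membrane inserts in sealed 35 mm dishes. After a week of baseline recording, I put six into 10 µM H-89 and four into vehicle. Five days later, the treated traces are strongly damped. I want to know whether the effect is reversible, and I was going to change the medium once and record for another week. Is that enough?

Yes, one change and a week of recording is a sound plan for these slices.

A single change can mislead when the tissue is Bmal1-null. Those explants lack working cellular clocks and depend on intercellular coupling for their irregular rhythms. After days in H-89 or MDL-12,330A, they usually stay arrhythmic until a second washout. Your animals are all Bmal1+/+, so their cellular clocks are intact. Wild-type slices resume cycling immediately after this dose of H-89 is removed, and you have no reason to schedule a second transfer.

1. Prepare a new dish for each slice with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin.
2. Lift each insert into its new dish, carrying over as little old medium as possible. Seal the dish, note the time, and resume recording at 36 °C.
3. Move the four vehicle slices in the same way during the same session. Fresh medium can itself shift the phase and raise the amplitude, so they provide the fair comparison.
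4. Record for a week without disturbing the dishes.
5. Subtract baseline drift and look for repeated peaks. Do not count a lone peak just after the transfer, since the medium change can produce that by itself.
6. Compare each slice's peak-to-peak intervals with its own pretreatment values. Expect about 24 hours, give or take an hour or so. Compare amplitude, relative to baseline, with that of the vehicle group.
7. Report how many of the six treated slices recovered, along with their periods and amplitudes.

If regular cycles return, you can conclude that the damping was reversible under your conditions. If a slice stays flat, go on to the ordinary checks of seal, luciferin, contamination and tissue viability.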